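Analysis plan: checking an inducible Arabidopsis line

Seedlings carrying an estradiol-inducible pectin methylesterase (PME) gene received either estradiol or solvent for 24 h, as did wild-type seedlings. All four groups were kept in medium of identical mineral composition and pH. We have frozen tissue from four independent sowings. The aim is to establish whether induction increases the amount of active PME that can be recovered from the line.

The natural first choice is to compare all extracts on identical pectin plates, and we will do that. This comparison can miss the effect of a treatment such as salt, which appears to stimulate existing PME through ionic conditions that extraction replaces. Our groups share one mineral medium, and induction acts on enzyme production. Any extra enzyme travels with the extract, so salt-supplemented gels are unnecessary.

We will extract all samples in one buffer and load 5 µg protein per well in equal volumes. Plates will contain 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Each will carry all four groups from one sowing, a boiled control and a dilution series. After overnight incubation at 37°C and ruthenium red staining, we will convert halo areas to relative activity using that series.

The sowing is the unit of replication. We will compare log estradiol-to-solvent activity ratios between genotypes, paired by sowing. A higher ratio in the transgenic line will be reported as induction of extractable PME activity.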